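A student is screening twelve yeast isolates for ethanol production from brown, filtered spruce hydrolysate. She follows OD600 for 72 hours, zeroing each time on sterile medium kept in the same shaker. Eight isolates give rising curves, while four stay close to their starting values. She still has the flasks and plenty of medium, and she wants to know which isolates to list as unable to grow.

**1. Do the four flat curves establish that those isolates failed to grow?**

No. A change in OD equals the turbidity gained minus any background absorbance lost. Sterile medium accounts for starting color and chemical aging, but not for color removed by cells. Wild-type and tolerant Clostridium thermocellum can both lighten poplar hydrolysate enough to read below such a blank. If these yeasts do something similar, modest growth could leave a flat curve. That precedent is qualitative and involves a different system, so she must check her own.

**2. What should she measure?**

She needs to give every sample its own supernatant as a blank, which means repeating the cultures to obtain starting values.

1. Set up replicates, with sterile controls and hydrolysate-free cultures to confirm that the inocula are healthy.
2. Read sterile medium against water. Fading cannot hide more absorbance than this.
3. Just after inoculation and at each later sampling, read the mixed culture against water.
4. Centrifuge that sample and promptly read the clear liquid at the same dilution and path length.
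5. Calculate cell OD = whole-culture OD − supernatant OD for every flask, since isolates may remove different amounts of color.
6. Process the sterile controls identically to reveal precipitates. Sterile supernatant OD minus culture supernatant OD estimates the error in the old approach. If it stays near zero throughout, the ordinary blank is adequate.

**3. When can she list an isolate as a non-grower?**

She can do so when its cell OD rises no more than replicate noise and cell counts or washed-pellet protein agree. Sugar use and ethanol formation, measured as changes from time zero, are supporting evidence of activity. The verdict covers only the hours observed, because inhibited cultures can start late. Until then, her entry should read, "There was no net OD600 increase, and growth is unresolved because the cells may lighten the medium."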